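A Plexiglas window cemented to a mouse's skull can lose optical quality during a course of X-rays, for unknown reasons. Brain signals recorded through it would weaken, and I would probably have blamed injured neurons.

Importazole sets a similar trap. It blocks nuclear import, but can also deplete the tagged protein used to follow import, possibly by hindering plasmid expression. Nuclear loss then exaggerates the block. The mechanisms differ, but each intervention disturbs the means of observation.

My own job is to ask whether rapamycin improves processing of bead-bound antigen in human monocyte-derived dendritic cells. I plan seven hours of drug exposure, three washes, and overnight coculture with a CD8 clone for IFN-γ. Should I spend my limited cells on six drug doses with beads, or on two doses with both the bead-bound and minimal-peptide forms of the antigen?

The coculture is my window, and like the plasmid it depends on drugged cells. I could mistake weaker stimulation for poorer processing. A window can be implanted after irradiation, but I can't replace my presenting cells after treatment.

In B-cell lines, rapamycin can depress even peptide responses after washout, with viability, uptake and MHC-I apparently intact. For dendritic cells that's only a suspicion, which the second design will test, since peptide skips processing.

I'll take two doses plus vehicle, allow for a net fall, and titrate both antigens to similar, subsaturating responses. Then I'll compare their drug-to-vehicle ratios and measure labelled-bead uptake. Only a bead-specific change unexplained by uptake will count towards processing.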